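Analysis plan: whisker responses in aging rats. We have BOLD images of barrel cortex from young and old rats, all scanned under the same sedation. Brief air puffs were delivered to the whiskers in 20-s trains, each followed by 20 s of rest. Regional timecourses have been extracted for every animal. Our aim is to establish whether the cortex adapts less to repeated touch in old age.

A train's timecourse is built from overlapping responses, with each puff contributing a rise and then an undershoot. These undershoots accumulate, lowering the plateau while largely sparing the first peak. Equally adapting rats can therefore have different plateaus, and a late-to-early ratio retains that difference.

We will express signals as percent change from the 4 s preceding onset, after confirming recovery. For each rat, we will average the transient (4–6 s), sustained (12–20 s) and offset (26–30 s) periods. Because rodent hemodynamics can be faster, we will adjust these windows on the curve pooled across ages.

We will compare ages on each window and on sustained minus transient. The decisive step will be repeating the sustained comparison in offset-matched animals, supported by the regression sustained ~ age group + transient + offset.

A gap that persists with comparable transients and offsets, judged by confidence intervals, will favor altered adaptation. A gap that disappears will be reported as unresolved, since adjustment can remove real effects sharing a cause with the undershoot.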